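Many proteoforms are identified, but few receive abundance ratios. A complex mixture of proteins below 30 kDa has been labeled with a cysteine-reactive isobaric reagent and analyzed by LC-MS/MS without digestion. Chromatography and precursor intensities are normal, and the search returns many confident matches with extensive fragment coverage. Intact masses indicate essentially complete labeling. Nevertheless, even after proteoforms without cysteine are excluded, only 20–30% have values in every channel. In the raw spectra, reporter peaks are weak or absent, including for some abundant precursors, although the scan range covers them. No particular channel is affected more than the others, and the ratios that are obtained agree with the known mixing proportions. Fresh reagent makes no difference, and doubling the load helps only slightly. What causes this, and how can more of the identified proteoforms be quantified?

The likeliest cause is a collision energy that suits backbone fragmentation but releases too few reporters. An intact protein spreads energy over many bonds and carries few cysteine tags, so even abundant precursors can yield rich sequence spectra with reporters near the detection limit. Stepped HCD at 30/40/50 is usually still too gentle.

Acquire two scans per precursor, CID at 25% normalized energy (or the current setting) for identification and HCD at 80% for reporters, checking that the software links them. These are starting points for iodoTMT on an Orbitrap. To confirm the cause and find your optimum, run the same sample at HCD energies from about 30 to 90 in steps of 10. Reporters should strengthen as sequence coverage declines. The second scan costs some identifications but may roughly double the number quantified, though many will still lack a full set.

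Insufficient ion sampling may also contribute. Extra load adds no ions once scans reach the AGC target, so raise the target if fills end early, or allow 250 to 500 ms if they time out. Sum reporters across each proteoform's scans and charge states before calculating ratios, and judge settings by both complete channel sets and accuracy against the known mix.

Proteoforms with one cysteine may remain difficult and need targeted repeat scans. If coverage is still inadequate, amine-reactive tags provide more reporters per molecule, although complete labeling is harder. Label-free quantification avoids reporters altogether and also covers cysteine-free proteoforms.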